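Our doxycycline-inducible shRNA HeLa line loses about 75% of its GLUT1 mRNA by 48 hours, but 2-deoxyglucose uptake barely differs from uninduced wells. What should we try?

My best bet is that the protein hasn't gone yet. GLUT1 can outlast its mRNA by days, so induce for 2, 4 and 6 days, replacing doxycycline every 48 hours, and measure protein alongside uptake. Don't boil the blot samples, because GLUT1 aggregates. Warm them at 37°C for 20 minutes instead. Include parental cells, since leaky expression may already have depleted your uninduced wells. If so, use tetracycline-free serum.

If protein falls but uptake doesn't, suspect the assay. Long incubations can report hexokinase activity more than transport. Rinse subconfluent cells in glucose-free buffer, try 0.1 mM labelled 2-deoxyglucose for 1, 2, 5 and 10 minutes, and stop with ice-cold washes. Work in the linear range, subtract a 20 µM cytochalasin B blank, and normalise to protein.

The other candidate is a second transporter, most likely GLUT3. The quickest test is to add about 100 nM BAY-876, a GLUT1-selective inhibitor, to induced and uninduced wells. If uptake collapses in both, residual GLUT1 is carrying it and you need longer or deeper knockdown. If only cytochalasin B blocks it, check GLUT3 by qPCR and try knocking down both.

Should GLUT1 protein still be plentiful at day 6, move to a stronger hairpin, CRISPRi or a pooled CRISPR knockout.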